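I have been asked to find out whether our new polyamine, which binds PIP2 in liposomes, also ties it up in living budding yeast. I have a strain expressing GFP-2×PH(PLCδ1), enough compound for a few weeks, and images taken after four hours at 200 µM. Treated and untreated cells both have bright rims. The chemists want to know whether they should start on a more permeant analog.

I can't blame uptake yet. This probe grips PIP2 tightly and probably shields it, so rims can survive an active binder. I need to lower PIP2 partway first.

I'll introduce galactose-inducible myristoylated p110α, which converts PIP2 to PIP3, with kinase-dead enzyme as my control. The CAAX version would leave too little labeling to lose. After growth in raffinose, both strains get 2% galactose for five hours, with or without polyamine. Active enzyme alone must give intermediate labeling, or I'll adjust induction.

I'll score the percentage of cells with rims, counting over 100 per group in at least three experiments, sized from a pilot. Sequestration predicts that untreated minus treated will be larger with active enzyme.

For growth, I want soluble p110α, which is harmless alone. I'll spot dilutions on glucose and galactose with a tolerated dose, looking for stronger inhibition than in kinase-dead cells on the same galactose plate.

This approach rests on neomycin alone, so I want both readouts to agree. Even then, I must measure total PIP2 to exclude depletion.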